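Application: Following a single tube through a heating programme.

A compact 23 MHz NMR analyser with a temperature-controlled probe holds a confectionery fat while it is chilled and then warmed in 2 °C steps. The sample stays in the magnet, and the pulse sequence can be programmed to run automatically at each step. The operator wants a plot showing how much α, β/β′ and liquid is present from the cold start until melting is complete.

Stable fat crystals give a signal that is poorly described by any single damped sinc, and part of it decays without oscillating. If a model offers only one curve per phase, the α Gaussian is liable to claim that part. The plot can then show tens of percent of nonexistent α, or show α overtaking β/β′ during melting. An α time constant near 8–10 µs is a clue.

First, programme every temperature step to collect roughly 100 µs of free induction decay (FID), then enough CPMG echoes to follow the liquid's decay. The echoes help tell semisolid from oil.

Next, prepare a library of curves. Represent α by 20 Gaussians, exp[−½(t/T)²], equally spaced within 11–13 µs, and do not widen that window. Represent β/β′ by 40 functions exp[−½(Bt)²]·sin(At)/(At), with A equally spaced within 0.145–0.190 rad/µs, together with 100 exponentials, exp(−t/T), spanning 17–45 µs. Add 100 semisolid exponentials spanning 50 µs–2 ms and 100 liquid ones spanning 2 ms–1.2 s. Space all exponential time constants logarithmically.

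Calibrate B on this analyser by finding the smallest residual for well-tempered fat, typically at 0.060–0.067 µs⁻¹. Hold it constant throughout the programme.

Then solve each complete decay for the library amplitudes by non-negative least squares. Plot each class as a share of the total, merging both β/β′ families and giving semisolid its own line.

Finally, test the assignment by fitting each FID to S·exp[−½(t/T)²]·sin(At)/(At) + L·exp(−t/TL), leaving every parameter free but positive. The second moment, 1/T² + A²/3, should be near 0.007 µs⁻² for α and 0.014–0.016 µs⁻² for β/β′. It drifts less on warming than a simple decay time does.

Repeat with fresh tubes, because scatter reaches several percentage points when little solid remains. The curves are approximate, can misassign signal in either direction and cannot distinguish β from β′. Validation beyond cocoa butter is lacking, so examine selected temperatures by diffraction.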